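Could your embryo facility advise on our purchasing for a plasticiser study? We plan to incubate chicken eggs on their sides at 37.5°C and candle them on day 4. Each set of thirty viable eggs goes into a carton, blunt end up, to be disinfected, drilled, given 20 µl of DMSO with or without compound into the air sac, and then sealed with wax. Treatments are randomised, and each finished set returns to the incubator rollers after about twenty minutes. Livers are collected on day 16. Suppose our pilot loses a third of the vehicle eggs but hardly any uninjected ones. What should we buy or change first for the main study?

What differs between the vehicle and uninjected eggs? The vehicle eggs get a hole, a wax seal and DMSO, and perhaps more time outside. Could cooling explain the loss? Twenty minutes is usually well tolerated. Could infection or drying? Either might, but I would not expect disinfected, sealed eggs to lose a third that way.

Is it simply too much DMSO? Spread through a whole egg, 20 µl is well below a tenth of a percent. But it does not start out spread. It lands undiluted on the inner shell membrane and crosses readily. So I need to know what lies underneath.

Where is the embryo at that moment? On day 4 the yolk can still turn, and the embryo rides on its upper surface. In an egg on its side, it sits away from the air sac. Stand that egg blunt end up and it tends to float round beneath the air sac. The drop then falls just above the embryo and its vessels, and stays there while the set is finished. Returning to the rollers probably comes too late. Randomising would share this injury among the injected groups without removing it, and the day 16 livers would come from selected survivors.

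Would purer DMSO or another vehicle help? Purity would not cure a local solvent injury, and a new vehicle would change delivery of the plasticiser. Position is cheaper to fix.

I would first buy horizontal egg trays and keep the eggs on their sides through drilling, injection into the air sac and sealing. I think orientation is the likeliest correctable cause, though the pilot alone cannot prove it. Before the main study, compare upright and horizontal vehicle injections in one small batch, alongside drilled and sealed shams.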